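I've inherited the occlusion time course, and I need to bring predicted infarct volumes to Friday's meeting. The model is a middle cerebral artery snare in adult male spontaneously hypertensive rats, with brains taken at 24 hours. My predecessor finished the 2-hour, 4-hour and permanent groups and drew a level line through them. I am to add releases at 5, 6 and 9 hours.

Extending that line would assume that blood returning too late to help is harmless. It may instead worsen the injury beyond permanent occlusion, possibly by leaking through a damaged blood-brain barrier, though that explanation is unproven.

For 6 hours, my slide will show our permanent mean multiplied by about 1.5. For 5 and 9 hours, it will say that a pilot is needed. I don't know when the rise begins or whether it continues, and I can't treat the permanent mean as a maximum for either.

Even the 6-hour prediction is tentative, since the supporting data are few and other groups' experience is mixed. I'll test it first, interleaving new permanent animals and shams with the late releases.

All rats will get matching anesthesia and feeding. I'll take glucose before loosening each snare, confirm refilling under the microscope, and count the 24 hours from occlusion. Volume will be the summed difference between contralateral and surviving ipsilateral areas, times slice thickness. I'll plot swelling beside it, because some edema may remain in that estimate.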